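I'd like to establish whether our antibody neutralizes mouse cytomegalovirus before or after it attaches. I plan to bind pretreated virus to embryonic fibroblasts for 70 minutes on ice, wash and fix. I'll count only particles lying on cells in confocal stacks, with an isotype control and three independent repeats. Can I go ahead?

Virus stuck to the dish is the usual worry, but counting only particles on cells handles that.

My concern is that you check one prerequisite and infer the whole achievement, which hides failures at any stricter requirement. Bacterial geneticists meet this when a lengthened repeat preserves a gene's reading frame but, for unknown reasons, its enzyme stops working. Your prerequisite is cold binding, probably mostly loose tethering, so you could wrongly declare attachment intact.

An unchanged count on ice won't establish a post-attachment block. With human cytomegalovirus, an inhibitor can have no effect there and halve retained particles at 37°C. That is only one inhibitor, so treat it as a possibility for your virus. Add a 20-minute exposure at 37°C, then 100 minutes in medium with the same antibody. Count all particles, and use separate capsid and envelope labels to score penetration. Call the block purely post-attachment only if both binding counts stay normal while the share of envelope-free capsids falls.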